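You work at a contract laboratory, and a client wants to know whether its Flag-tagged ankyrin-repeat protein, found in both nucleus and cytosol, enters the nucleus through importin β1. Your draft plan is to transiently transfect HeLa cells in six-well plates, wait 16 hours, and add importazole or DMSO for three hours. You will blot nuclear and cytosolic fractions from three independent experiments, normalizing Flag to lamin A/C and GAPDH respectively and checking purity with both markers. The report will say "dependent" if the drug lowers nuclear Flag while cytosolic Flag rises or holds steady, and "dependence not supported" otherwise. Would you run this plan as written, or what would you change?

It helps to picture the cells at the moment the drug arrives. Transfection has supplied protein for many hours, so the nucleus is already stocked. Importazole can slow new entry, but it does not remove what is inside. Nuclear Flag will fall substantially in three hours only if that pool is exported or degraded quickly, or if the control gains much more meanwhile. A stable, retained protein could depend entirely on importin β1 and still receive your negative verdict.

Now consider what else each ingredient does. Flag is small and acidic, so it is unlikely to act as an import signal, and DMSO is matched between groups. Lysis can leak soluble nuclear protein while lamin stays behind, but that would mainly weaken the signal in both groups. Ankyrin repeats can support importin-independent entry, which makes a true negative plausible and worth distinguishing from a failed test.

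Importazole also disturbs other importin β1 cargoes and mitosis, so simply treating overnight would invite indirect effects. It is better to keep the exposure short and make the protein during it. An inducible promoter does this, although the drug might reduce expression as well. Measuring the nuclear share of total Flag keeps lower production from looking like blocked import. Finally, inhibition can be partial, and neither lamin nor GAPDH tells you whether it worked. That takes a known cargo handled identically.

I would change the plan, because I am fairly sure it risks a false negative. Use a doxycycline-inducible construct, add importazole or DMSO at induction, and compare the nuclear share of Flag after about five hours. Run an identically induced classical NLS reporter alongside. Report a reduced share as supporting dependence, and report "dependence not supported" only if the reporter shifts while the client's protein does not.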